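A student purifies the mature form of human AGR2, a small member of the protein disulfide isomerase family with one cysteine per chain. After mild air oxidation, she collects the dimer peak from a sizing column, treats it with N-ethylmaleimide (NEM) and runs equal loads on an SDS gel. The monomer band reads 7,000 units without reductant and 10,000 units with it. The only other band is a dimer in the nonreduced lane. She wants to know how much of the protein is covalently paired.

**Question 1. Under what circumstances does NEM blocking seriously undercount an isomerase's intermolecular disulfides, and do they apply here?**

The danger arises with a two-cysteine active site. One cysteine holds the partner while the second remains a free thiol, apparently buried where NEM cannot modify it. On denaturation, that thiol can attack the adjacent bond and separate the chains. Such a gel supplies only a minimum and must be compared with stoichiometry and a resolving-cysteine mutant.

This protein, however, has one cysteine per chain. A linked dimer uses both in its disulfide and contains no resolving thiol. Despite the family name, the cause of the error is absent, and standard blocking is appropriate.

**Question 2. How should she carry out the measurement, and what do her readings give?**

She should incubate the protein with 20 mM NEM for 10 minutes at room temperature, which keeps unlinked chains from oxidizing or exchanging during handling. She then splits the sample, adds SDS buffer to both portions and excess reductant to one, and heats them for 5 minutes at 95°C. After running equal amounts in well-separated lanes, she measures the background-corrected monomer bands within the stain's linear range.

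The reduced band represents all chains, and the nonreduced band represents the unlinked ones. The linked fraction is therefore 1 − (7,000 ÷ 10,000) = 0.30. About 30% of the chains belong to disulfide-bonded dimers.

**Question 3. The protein eluted as a dimer, yet most of it runs as monomer. What should she conclude?**

She should accept the straightforward interpretation. Size exclusion preserves noncovalent contacts, whereas SDS disrupts them, so roughly 70% of the chains in her dimer peak were associated without a disulfide. With no neighboring thiol to undo the link, the difference gives her no reason to suspect hidden bond loss. She can report about 30% as a direct estimate for this preparation, with uncertainty taken from replicate measurements.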